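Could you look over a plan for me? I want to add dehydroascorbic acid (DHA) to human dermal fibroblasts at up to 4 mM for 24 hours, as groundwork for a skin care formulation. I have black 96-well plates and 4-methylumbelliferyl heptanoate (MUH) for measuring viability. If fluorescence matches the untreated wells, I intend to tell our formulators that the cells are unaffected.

Your fluorescence comes from esterases cleaving MUH, so it measures cell number only indirectly. In human glioblastoma cultures, your top dose and timing leave MUH almost unchanged while sulforhodamine B (SRB) protein staining drops by up to roughly half. That gap isn't established for fibroblasts, so check your own wells.

Straight after reading MUH, rinse twice with cold phosphate-buffered saline, fix with 10% trichloroacetic acid (30 minutes, 4 °C), and stain with SRB. Report both as percentages of untreated controls. If only SRB drops beyond replicate scatter, tell your formulators that DHA has an effect.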